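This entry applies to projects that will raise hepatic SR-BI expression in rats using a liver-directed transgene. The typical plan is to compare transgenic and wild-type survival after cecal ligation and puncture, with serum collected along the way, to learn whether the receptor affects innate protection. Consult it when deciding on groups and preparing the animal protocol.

In male mice of one line, liver-directed SR-BI overexpression nearly exhausts adrenal lipid and weakens the corticosterone response to early, antibiotic-treated sepsis. This isn't established in rats, so check as follows.

1. Compare serum corticosterone with sex-matched wild-type rats 24 hours into sepsis, at the same hour of day. Negligible adrenal expression and a rise from baseline can both coexist with a deficit.
2. Assign steroid and vehicle groups to both genotypes, because an untreated survival difference could be hormonal.
3. Pilot a glucocorticoid plus a mineralocorticoid in a few animals. The pairing of 6α-methylprednisolone and fludrocortisone acetate works in overexpressing mice, making it the one to try.
4. Most importantly, measure benefit against vehicle within each genotype, because steroids can erase a gap by worsening control survival.

Why would a liver transgene affect the adrenals? The liver probably takes up HDL cholesterol that they need for making hormone. None of these steps depends on that explanation being right, so write all four groups into the protocol.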